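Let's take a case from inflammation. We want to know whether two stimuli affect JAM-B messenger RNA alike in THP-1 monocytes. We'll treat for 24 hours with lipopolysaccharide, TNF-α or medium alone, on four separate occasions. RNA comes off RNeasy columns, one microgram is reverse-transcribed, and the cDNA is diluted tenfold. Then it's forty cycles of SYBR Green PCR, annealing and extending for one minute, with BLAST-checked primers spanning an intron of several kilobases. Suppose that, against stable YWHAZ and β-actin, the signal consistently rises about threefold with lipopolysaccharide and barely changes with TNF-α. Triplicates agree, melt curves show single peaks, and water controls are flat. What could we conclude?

My first thought is that JAM-B is mainly an endothelial molecule, so its transcript may be scarce in THP-1 cells, and a little genomic DNA surviving the columns could matter. To explain this result, though, that DNA would have to amplify efficiently and be consistently more abundant in the lipopolysaccharide samples. With an intron of several kilobases between the primers, the genomic product is far too long to amplify well in a one-minute step, and it should melt differently from the short spliced product. An intronless copy could get around that, but the BLAST check should have revealed one. A constant DNA background would also tend to shrink a fold change. The water controls don't test this, but the primer design makes it very unlikely.

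Could scarcity itself mislead me? At a few copies per well, sampling noise and primer dimers can produce apparent differences. But I would then expect scattered triplicates, extra melt peaks or signal in the water, and I have none of those. A threefold change is about 1.6 cycles, and it recurs on four occasions against two stable references, so I believe it.

I also wonder about the flat TNF-α result. A response could have come and gone before 24 hours, or the cytokine could have been weak. THP-1 cells normally respond to TNF-α, so I have no particular reason to suspect failure, and measuring a responsive transcript such as IL-8 in the same cDNA would confirm it. The timing simply limits how broadly I can word the finding.

I would conclude that the two stimuli do not affect JAM-B messenger RNA alike under these conditions. At 24 hours and the doses used, lipopolysaccharide raises its steady-state level about threefold, while TNF-α has little or no effect. Whether that reflects transcription or RNA stability, and whether the protein follows, are separate questions.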